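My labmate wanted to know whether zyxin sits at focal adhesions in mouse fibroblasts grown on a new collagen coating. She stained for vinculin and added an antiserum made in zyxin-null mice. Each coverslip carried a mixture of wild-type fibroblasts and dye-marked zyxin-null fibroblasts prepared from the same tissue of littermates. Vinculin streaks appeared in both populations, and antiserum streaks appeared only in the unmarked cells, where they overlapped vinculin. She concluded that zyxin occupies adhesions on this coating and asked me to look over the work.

The usual approach is to identify a protein's location by overlap with a marker, and its weakness is that a related protein in the same place gives the same picture. Zyxin's relatives LPP and TRIP6 can both occupy adhesions. A zyxin-null mouse is not guaranteed to be tolerant of them after immunization, so in cells containing little zyxin, they could account for the streaks.

That weakness does not affect her experiment. The null cells shared the coating, fixative and antibody solution with their wild-type neighbors. They formed adhesions, as vinculin shows, yet those adhesions did not stain with the antiserum. Streaks produced by a relative should have remained. Her signal therefore depends on zyxin in this cell type under these conditions, and measuring the relatives or adsorbing the serum would not change the conclusion.

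I recommend finishing the analysis normally. She should outline adhesions in the vinculin channel, measure background-subtracted antiserum intensity within them, and summarize by independent preparation. She can report zyxin at focal adhesions, illustrated by a field containing both populations.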